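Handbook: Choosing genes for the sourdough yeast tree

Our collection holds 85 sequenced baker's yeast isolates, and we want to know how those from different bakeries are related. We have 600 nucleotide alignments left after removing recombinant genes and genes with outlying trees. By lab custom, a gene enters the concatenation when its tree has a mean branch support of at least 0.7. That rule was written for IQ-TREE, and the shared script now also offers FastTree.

For the same alignment, FastTree's SH-like supports tend to average much higher than IQ-TREE's SH-aLRT supports, even when both are scaled to 0–1. A cutoff that rejects about half the genes under IQ-TREE can pass nearly all under FastTree.

1. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, one gene per core. This preserves the meaning of our rule at roughly five times FastTree's overall runtime.
2. Average the internal supports, divide by 100, and apply 0.7. Include zeros, because omitting them flatters unresolved trees.
3. If FastTree is unavoidable, score about 50 representative genes with both programs and find the FastTree cutoff that best matches IQ-TREE's decisions. Expect a higher value. This recipe is untested, so verify it on other genes, and keep IQ-TREE if the rankings differ greatly.
4. If almost everything passes under FastTree, rescore a sample with IQ-TREE. The gap is known mainly from closely related bacteria and may differ in yeast.
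5. Record the program, model, cutoff and retained fraction, since the cutoff alone does not show how strict you were.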